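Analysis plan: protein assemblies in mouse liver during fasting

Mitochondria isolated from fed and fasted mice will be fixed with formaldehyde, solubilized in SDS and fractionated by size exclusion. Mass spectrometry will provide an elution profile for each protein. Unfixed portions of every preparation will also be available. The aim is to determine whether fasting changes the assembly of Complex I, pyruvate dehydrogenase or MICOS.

Before comparing diets, we will verify crosslinking separately for matrix, matrix-facing and other membrane complexes. SDS releases unlinked subunits, and formaldehyde can preserve MICOS while leaving Complex I largely monomeric, so one surviving complex cannot validate the organelle. Support for this is limited and comes from whole human cells, so isolated mitochondria need their own check. In fed samples, we will divide each subunit's apparent mass by its monomer mass. Complexes with ratios near one that remain intact in a native separation will be classed as probably undercrosslinked and compared using native data only.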